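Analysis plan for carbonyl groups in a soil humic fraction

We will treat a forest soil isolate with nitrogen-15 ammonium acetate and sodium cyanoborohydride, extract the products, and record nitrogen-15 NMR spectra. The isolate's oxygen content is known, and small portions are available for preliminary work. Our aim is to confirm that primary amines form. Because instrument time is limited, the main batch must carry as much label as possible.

Nitrogen incorporation into natural organic matter is greatest at an intermediate reagent dose, so overdosing would leave less label for NMR to detect. Because this unexplained behavior is thinly documented, we will first test 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents per sample oxygen, using unlabeled reagent and reagent-free controls. We will scale up the dose that maximizes both extracted nitrogen and nitrogen-containing mass spectral signal. If more label is needed, we will hold that dose and stir for 168 hours instead of 48, allowing extra sample for the reduced carbon recovery.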